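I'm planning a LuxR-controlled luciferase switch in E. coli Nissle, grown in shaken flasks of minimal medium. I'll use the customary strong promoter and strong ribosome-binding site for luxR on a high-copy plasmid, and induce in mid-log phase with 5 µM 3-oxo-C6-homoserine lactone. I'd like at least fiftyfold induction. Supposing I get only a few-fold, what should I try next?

Best answer: Look at how much of the controlling protein you're making. At levels far beyond the natural one, a protein's behaviour often depends less on the signals that usually govern it. Electrophysiologists see this pattern with TRPM6/TRPM7 channels, which reportedly shrug off magnesium-ATP when overexpressed but are inhibited by it in native cells, for reasons still unsettled.

In your circuit, LuxR may be working without its ligand. That would inflate the denominator, and boosting LuxR to get more light could make matters worse.

I'd try far less. Its relative BjaR can be in such excess that translating it at about 1% both cuts leak and increases induced output. You first pay with a higher half-maximal concentration (EC50). LuxR in Nissle needs checking, so confirm that deleting luxR removes the background. Then give it BBa_B0033, and also try an even weaker version with an inefficient start codon. Leave luciferase translation strong and run full dose responses. Keep weakening only while the ratio improves and 5 µM remains ten to twenty times the EC50.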